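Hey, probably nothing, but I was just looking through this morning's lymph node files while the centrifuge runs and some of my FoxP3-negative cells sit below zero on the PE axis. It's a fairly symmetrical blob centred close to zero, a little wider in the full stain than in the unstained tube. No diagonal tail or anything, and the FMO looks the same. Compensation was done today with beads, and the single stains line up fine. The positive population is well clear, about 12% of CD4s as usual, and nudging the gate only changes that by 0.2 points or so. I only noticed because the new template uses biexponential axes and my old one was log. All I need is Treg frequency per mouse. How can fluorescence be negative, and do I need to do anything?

Nothing is wrong, and you don't need to change anything. That is what a properly compensated negative population looks like.

The cells aren't emitting negative light. The cytometer subtracts a baseline from each measurement, and compensation then subtracts the estimated spillover from your other dyes. Both the measurement and those estimates are noisy, so cells with essentially no PE end up scattered on either side of zero. The full stain is a little wider because the other fluorophores add photon-counting noise, which compensation can't remove. That is also why your FMO has the same width.

Your old log plots had these events too, but a log scale can't show zero or negative values, so they were piled against the axis. Biexponential scaling just makes them visible, without altering the data.

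Keep the new template, set the gate in the gap with the FMO as a guide, and apply it consistently across mice. Make sure your parent CD4 gate and any FoxP3-negative gate take in the whole population, including events below zero, so that they stay in the denominator. With clear separation and only 0.2 points of movement when you nudge the gate, you can go ahead and export your Treg frequencies.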